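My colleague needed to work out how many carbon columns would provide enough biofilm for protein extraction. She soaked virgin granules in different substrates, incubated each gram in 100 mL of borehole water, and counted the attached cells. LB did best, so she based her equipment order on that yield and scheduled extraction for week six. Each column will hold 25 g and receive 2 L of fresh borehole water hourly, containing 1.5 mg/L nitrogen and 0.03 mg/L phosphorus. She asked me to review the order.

First calculate the minerals delivered to each gram of carbon, using concentration × flow × time ÷ dry mass. Eight days of pumping brings about 23 mg nitrogen and 0.46 mg phosphorus. Her flasks offered just 0.15 and 0.003 mg. A load of 10 mg substrate carbon needs approximately 1.2 and 0.26 mg, so sugar was starved of minerals in the flasks, whereas LB brought its own. The columns remove that handicap, and sucrose, which remains on the granules, may outgrow LB severalfold. Her order therefore rests on a yield that does not apply.

She should shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, confirm uptake from the drop in dissolved organic carbon, rinse briefly and pack. Extraction belongs near day eight, because much of the gain will probably be gone by week six.

Evidence across different waters is thin. I recommend running one sucrose column beside an unloaded one, sonicating samples identically, and sizing the order from flow cytometry counts per dry gram.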